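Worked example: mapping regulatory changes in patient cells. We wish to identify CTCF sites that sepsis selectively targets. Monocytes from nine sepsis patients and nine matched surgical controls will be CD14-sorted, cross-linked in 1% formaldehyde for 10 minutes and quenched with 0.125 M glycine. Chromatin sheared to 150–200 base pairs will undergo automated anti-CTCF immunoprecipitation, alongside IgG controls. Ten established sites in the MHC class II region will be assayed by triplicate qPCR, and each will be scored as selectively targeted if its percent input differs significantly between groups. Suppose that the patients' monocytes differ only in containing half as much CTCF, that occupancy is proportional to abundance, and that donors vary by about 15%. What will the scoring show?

The difficulty is that your score asks whether each site changes, whereas selective targeting means that it changes more than other sites do. Percent input corrects for how much chromatin went in, but not for how much CTCF the cells contained. Under your assumptions, a site giving 2% of input in controls gives about 1% in patients, and every other site halves too.

That shift will be easy to detect. With controls scaled to 1.0 and patients to 0.5, 15% donor variation gives standard deviations of about 0.15 and 0.075. With nine per group, the standard error of the difference is roughly 0.056, so t is about 9, comfortably surviving correction for ten tests.

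Nonspecific pull-down could blunt the difference, but it would have to rival the specific signal to hide it, which is unlikely at established CTCF sites. Your IgG controls will estimate that background, but they won't reveal the fall in CTCF abundance.

You should expect all ten sites, or nearly all if one is very weak, to be scored as selectively targeted, although none is. The reductions are real, but they reflect a single global change. To test selectivity, include several CTCF reference sites outside the MHC region and ask whether each candidate's patient-to-control ratio differs from theirs, using a group-by-site interaction on log-transformed values. Measure CTCF protein as well. Here that analysis would correctly show a uniform halving and no selective targets.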